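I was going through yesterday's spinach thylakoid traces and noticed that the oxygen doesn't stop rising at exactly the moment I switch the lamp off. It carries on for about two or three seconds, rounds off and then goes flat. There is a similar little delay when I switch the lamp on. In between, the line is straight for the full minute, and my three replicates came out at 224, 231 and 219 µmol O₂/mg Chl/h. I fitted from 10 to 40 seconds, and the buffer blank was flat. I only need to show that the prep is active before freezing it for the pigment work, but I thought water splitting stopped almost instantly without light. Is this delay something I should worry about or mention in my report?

No, that delay is normal, and your prep is clearly active. Water splitting does stop within milliseconds of the light going off, but the oxygen already made has to mix through the chamber and diffuse across the electrode membrane before it registers. Two or three seconds is a typical response time for a Clark electrode, and seeing the same lag at lamp on is just what you would expect.

Your 10 to 40 second fit sits well clear of the lag, so the rates are unaffected. They average 225 µmol O₂/mg Chl/h with a standard deviation of 6, which is a healthy rate and good agreement for spinach thylakoids.

The delay needs no discussion in the report. Just give the rate and say that it was fitted over the linear region, 10 to 40 seconds after illumination began. Go ahead and freeze the prep, ideally in small aliquots, snap frozen and kept dark at −80 °C to protect the pigments.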